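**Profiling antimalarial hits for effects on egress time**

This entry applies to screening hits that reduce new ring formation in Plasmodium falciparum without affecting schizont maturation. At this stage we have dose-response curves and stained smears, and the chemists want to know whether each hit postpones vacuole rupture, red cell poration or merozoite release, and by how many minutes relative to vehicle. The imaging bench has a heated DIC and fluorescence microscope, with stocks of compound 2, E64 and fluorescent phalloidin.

1. **Plan all timing runs without E64.** It makes porated cells convenient to count, but can roughly double the wait for vacuole rupture and poration. A hit acting on the same pathway may then look inactive beside an already slowed vehicle control.

2. **Hold mature schizonts in 1 µM compound 2 for 4–6 hours.** Stagger samples so that all have equal holds and comparable starting states.

3. **Wash into 37°C medium with phalloidin and either hit or vehicle.** Define washout as zero, because it lifts the PKG block.

4. **Start acquisition at a fixed time within about 4.5 minutes.** Later starts risk missing early events.

5. **Pilot to about 30 minutes, then adjust.** Base the window on E64-free runs, lengthening it for slow hits so that delay is not mistaken for arrest.

6. **Score each event using fast frames.** Vacuole rupture shows in DIC as suddenly reduced contrast with more distinct, mobile merozoites. Phalloidin enters only seconds before the host cell bursts, so record bursting as the upper bound when entry is unresolved.

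7. **Account for every schizont.** Log those already ruptured as at or before the first frame, since excluding them inflates the times. Report the fraction that never ruptures together with the hit-minus-vehicle delay.

8. **Reserve E64 for a separate arm.** This answers whether treated cells can porate and whether the hit's effect depends on cysteine protease activity.

9. **Recheck abnormal morphology without any PKG inhibitor exposure.** This shows whether the arrest contributed to it.

10. **Verify the E64 effect on our own line.** Laboratories disagree about it, and evidence that it conceals differences is slight. Over independent experiments, compare vehicle timings and hit-minus-vehicle delays between arms, using the same endpoint. Never rescale E64 timings, because the size of the delay is not a constant.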